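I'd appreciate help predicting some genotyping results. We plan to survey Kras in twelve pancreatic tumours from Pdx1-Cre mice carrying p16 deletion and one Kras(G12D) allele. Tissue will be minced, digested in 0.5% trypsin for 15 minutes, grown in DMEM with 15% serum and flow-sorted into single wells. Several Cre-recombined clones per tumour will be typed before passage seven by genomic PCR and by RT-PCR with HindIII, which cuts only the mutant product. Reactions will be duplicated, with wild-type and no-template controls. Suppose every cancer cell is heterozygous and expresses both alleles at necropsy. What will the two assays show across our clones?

The question is whether anything between necropsy and the gel can remove an allele or hide it. Mincing, brief trypsinisation and sorting kill some cells but do not selectively alter Kras. Serum favours fibroblasts, but these should retain the unrecombined allele and be excluded by the Cre-recombination requirement.

Growth on plastic could favour cells that lose wild-type Kras. However, under the stated assumption, such cells must first arise in culture. At a rough rate of one loss per ten thousand to one hundred thousand divisions, they would need close to a twofold advantage per population doubling to become common within ten to fifteen doublings before sorting. That is implausible in cells already carrying active Kras and lacking p16. Loss after sorting would usually give a mixed clone that retains the wild-type band. Chromosomal instability might produce an occasional exception, but is unlikely to convert the panel.

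HindIII digestion has a smaller quirk. Late PCR cycles create mutant/wild-type heteroduplexes that resist cutting, so equal expression can yield as little as a quarter of the product cut. This changes band intensities without erasing either allele.

All or nearly all clones should therefore show both wild-type and recombined mutant alleles by genomic PCR, and both uncut product and mutant cleavage fragments by RT-PCR. Wild-type controls should remain uncut and no-template controls blank. Widespread loss of the wild-type allele would be hard to blame on this short culture and would suggest that it was already present in the tumours.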